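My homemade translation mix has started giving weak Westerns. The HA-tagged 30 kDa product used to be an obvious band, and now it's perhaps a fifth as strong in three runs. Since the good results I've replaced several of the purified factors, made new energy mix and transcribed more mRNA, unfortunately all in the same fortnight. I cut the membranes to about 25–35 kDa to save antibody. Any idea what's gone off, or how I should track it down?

Run an uncut blot first, with and without RNase A treatment. If you replaced release factors, your product may be on the part you discard, either still attached to tRNA (roughly 20 kDa higher) or extended by stop codon readthrough. Which you get depends on the system, so check the whole lane. Use a neutral Bis-Tris gel with gentle heating to preserve the tRNA linkage. If RNase restores the 30 kDa band, or longer bands persist that suggest readthrough, replace or increase eRF1 and eRF3, or their equivalents. Include an old positive sample to check the blotting.

Otherwise, I would suspect the energy mix, since new nucleotides can shift free magnesium and pH. Check that it is neutral and titrate magnesium 2 mM either way in 1 mM steps.

Next, check the mRNA on a denaturing gel, and swap in old or borrowed mRNA, energy mix and factors separately. Remake whichever the rescue points to, testing factors in groups first.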